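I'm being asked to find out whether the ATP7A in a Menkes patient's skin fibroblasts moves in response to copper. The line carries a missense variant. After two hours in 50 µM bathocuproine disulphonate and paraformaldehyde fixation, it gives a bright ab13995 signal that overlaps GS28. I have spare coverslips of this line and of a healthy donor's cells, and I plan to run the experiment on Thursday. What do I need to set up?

If these cells were blank, I would blot them beside healthy and ATP7A-deleted cells before calling the protein lost, since some unstained missense lines have a normal band. But mine stain clearly at the Golgi, so there is visible protein to follow, and microscopy is the right tool.

I'll compare chelated and copper-loaded coverslips from both lines, co-stained for GS28 and imaged with identical settings. The healthy signal should turn diffuse and very faint in copper. If the patient's signal stays at the Golgi, I'll report that the variant is trapped there.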